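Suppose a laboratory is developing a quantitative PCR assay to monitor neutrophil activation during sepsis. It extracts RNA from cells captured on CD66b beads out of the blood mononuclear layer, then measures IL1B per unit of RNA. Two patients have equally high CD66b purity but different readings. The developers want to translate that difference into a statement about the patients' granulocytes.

Begin with what enters the lysate. In sepsis, capture can include weakly CD66b-positive CD14⁺ monocytic cells together with strongly positive CD14⁻ granulocytes. Purity sums the two, so equal purities need not mean equal compositions.

Let f be the monocytic fraction, and let each such cell yield r times a granulocyte's RNA. The populations contribute in the ratio fr to 1 − f, giving a monocytic share of

w = fr/(fr + 1 − f).

If their transcript levels per unit RNA are m and g, the assay reads wm + (1 − w)g. For hypothetical values of f = 0.2 and r = 4, half the RNA is monocytic. Readings can therefore differ even when g is identical.

Obtain f for each preparation from a CD14 versus CD66b plot of viable singlets, with monocytes included. To obtain g directly, assay sorted CD66b-high CD14⁻ cells, or deplete CD14⁺ cells beforehand and verify their removal. Little is known about typical values of f, so a borrowed value cannot replace staining.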